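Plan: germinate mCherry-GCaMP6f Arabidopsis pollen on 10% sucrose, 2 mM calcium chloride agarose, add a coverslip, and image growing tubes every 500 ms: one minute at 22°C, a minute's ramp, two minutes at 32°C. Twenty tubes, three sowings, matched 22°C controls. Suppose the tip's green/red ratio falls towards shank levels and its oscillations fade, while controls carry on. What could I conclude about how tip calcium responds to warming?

I start with calcium in the agarose. It enters through apical channels, binds the sensor, and is pumped out or into organelles. A lower tip signal could therefore mean less entry or faster removal. Could it mean death? With 2 mM outside and submicromolar levels inside, a failing membrane would first flood the tube and raise the ratio, while bursting would spill the sensor and take the red signal too. A quiet decline to shank levels fits neither, and two minutes at 32°C is unlikely to kill most tubes.

Next, bound calcium becomes green light. Warming can change the sensor's brightness and affinity, and acidification can dim it. To erase the gradient, though, these effects would have to act mainly at the tip or flatten the sensor's response altogether. The shank shares the same warming, and GCaMP6f works well at 32°C, so I expect shifts in scale with the oscillations still visible.

Finally, that light must reach my measurement region. Warming could shift the focus, or the tip could grow out of the region, leaving me measuring shank. Both would show in the red images, so I would track the apex and confirm that it stays sharp.

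I would conclude that this warming rapidly weakens the tip-focused calcium gradient and damps its oscillations, most likely in living tubes. I would report tip relative to shank, alongside elongation from the same movies. Because growth and tip calcium are coupled, I could not yet say whether heat acts directly on calcium transport or first slows growth.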